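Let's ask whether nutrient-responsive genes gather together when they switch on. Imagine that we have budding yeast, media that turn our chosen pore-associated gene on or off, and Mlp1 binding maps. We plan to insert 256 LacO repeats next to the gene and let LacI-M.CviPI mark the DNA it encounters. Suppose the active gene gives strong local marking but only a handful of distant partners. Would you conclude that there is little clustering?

Before you answer, find out where the array sits. In this yeast, a viewpoint within about three kilobases of a pore attachment sees several-fold to more than tenfold fewer distant contacts than one about six to nine kilobases away. By distant, I mean over thirty kilobases off or on another chromosome. Probably the tether limits movement, so the viewpoint meets fewer loci. Local counts stay much the same, which is why that strong local marking cannot justify your conclusion.

So begin with the Mlp1 maps, which show the attachments. Measure along the DNA from your insertion to the nearest peak, looking left and right.

Next, decide which list you need. If you want only the gene's nearest partners, a close array is reasonable to try. It can still detect the most statistically significant interchromosomal partners seen from an offset array, including active co-regulated genes. Your handful may contain something valuable, so read the names.

To survey the neighbourhood broadly, place the array about six to nine kilobases from the nearest attachment, taking care not to land beside the next one. Induce the enzyme with two nanomolar β-estradiol for two hours. Use that same insertion with the gene on and off, and ask which contacts change.

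Now interpret what you have. The offset list is longer and less specific. Many entries will be pore-associated regions that you would also find from an unrelated viewpoint, so a nutrient gene's presence on the list does not by itself demonstrate clustering by shared regulation. Nor have you recovered lost partners of your original gene. You have measured the contacts of a new position.

For our broad question, then, we build the offset strain and ask whether that position meets more nutrient-responsive genes when they are active.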